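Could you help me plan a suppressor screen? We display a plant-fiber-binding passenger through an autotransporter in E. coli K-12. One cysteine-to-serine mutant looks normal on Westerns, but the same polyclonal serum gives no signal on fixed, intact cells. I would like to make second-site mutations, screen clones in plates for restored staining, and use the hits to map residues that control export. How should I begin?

Screening for restored staining assumes export was lost, but your passenger may already be outside, folded so that its epitopes are hidden until denatured. Your hits would then map antibody recognition.

First, blot unfixed cells with and without proteinase K treatment that removes wild-type passenger but spares a protease-sensitive periplasmic protein. Also stain for a triple FLAG tag inserted far from the substitution. If these show exposure, abandon this export screen. Proceed, scoring the tag, only if neither does, nothing is shed, and permeabilization allows digestion. Resolve any disagreement before building the library.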